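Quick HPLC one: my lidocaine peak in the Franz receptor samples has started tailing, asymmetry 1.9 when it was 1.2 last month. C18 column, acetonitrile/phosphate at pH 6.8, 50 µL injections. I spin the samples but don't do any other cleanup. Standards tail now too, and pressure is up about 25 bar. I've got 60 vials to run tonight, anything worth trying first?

Your column inlet is probably fouled with skin lipids and proteins, which spinning won't remove. Replace the guard and inline filter first, if fitted.

Otherwise, disconnect the detector and wash at half flow with 10 to 20 column volumes each of 10% acetonitrile in water, acetonitrile, then isopropanol, watching the pressure. Backflush if the manufacturer allows, and return through the same solvents so phosphate can't precipitate.

Equilibrate in fresh mobile phase and inject five standards. If asymmetry is about 1.5 or less and RSD under 2%, run with standards every ten vials. If not, swap columns or refrigerate the samples until you can.

In future, precipitate with two volumes of acetonitrile, spin, and dilute to mobile phase strength, treating standards alike.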